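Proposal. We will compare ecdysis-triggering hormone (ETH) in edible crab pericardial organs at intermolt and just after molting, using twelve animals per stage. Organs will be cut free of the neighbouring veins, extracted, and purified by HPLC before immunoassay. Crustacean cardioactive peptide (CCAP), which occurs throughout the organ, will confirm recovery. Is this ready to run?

Review. Antibody cross-reaction is the usual objection, but your HPLC step addresses that. My concern is that you cut material away and then make a claim about the whole. When handling removes the richest portion, and does so more in one group, that group reads falsely low. Rinsing seedling roots does this to clumping bacteria, whose thick growth shears off, so that good colonizers look mediocre.

Here, tissue left on the veins of freshly molted animals could be reported as secreted hormone. In shore crabs, ETH is concentrated on bars beside those veins, and the organs turn fragile around the molt. Incomplete recovery alone can mimic about 95% depletion, with little change in CCAP.

I suspect the same in your species, so please map both peptides by whole-mount double labeling first. Accept CCAP as a control only if it shares ETH's location. Compare complete and deliberately trimmed intermolt organs to size the artifact. Then score every organ before extraction, exclude incomplete ones on anatomy alone, and report exclusions by stage.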